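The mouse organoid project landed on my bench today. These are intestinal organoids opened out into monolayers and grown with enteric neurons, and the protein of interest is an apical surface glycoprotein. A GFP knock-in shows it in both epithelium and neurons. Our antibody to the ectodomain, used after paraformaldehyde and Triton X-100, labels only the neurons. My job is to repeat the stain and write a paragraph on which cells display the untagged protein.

A quick repeat could lead me to call the epithelium negative and blame the knock-in, when the stain may simply fail in those cells. Bright neurons cannot rule that out. In fly larvae, fixed preparations show Basigin in neurons and neuromuscular junctions but miss it in the epidermis, where it appears if the primary is applied before fixation. Epitope masking is a possible explanation, though unproven.

The order is therefore the main thing to test. My epitope is extracellular and faces the medium, so antibody should reach it on living cells. I will borrow the fly conditions as a starting point.

1. I will cover unfixed cultures with primary at 1:100 in detergent-free saline for 15 minutes at room temperature.
2. I will rinse in PBS three times, for 3 minutes each.
3. I will immediately fix in 4% paraformaldehyde for 18 minutes at room temperature, shaking gently.
4. I will wash, permeabilize and block with 0.3% Tween-20, a concentration that may need adjusting.
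5. I will counterstain for neurons and epithelial junctions.
6. I will add secondaries, wash and mount, keeping to the same detergent.

The precedent is qualitative and involves a single antibody, so I need live-first and fixed-first wells, each with Tween-20 or Triton after fixation. Rat anti-Basigin is said to require Tween-20, but detergent alone does not rescue its epidermal signal, and my antibody may have other preferences. No-primary wells go alongside, all imaged at one setting, and I will titrate on the epithelium.

If signal appears, I must check it independently, since antibodies can cluster proteins on live cells and GFP can misplace them. Agreement with the knock-in would be encouraging, and loss after epithelial knockdown would support specificity. My paragraph will cover accessible surface protein only, because this stain cannot see internal pools.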